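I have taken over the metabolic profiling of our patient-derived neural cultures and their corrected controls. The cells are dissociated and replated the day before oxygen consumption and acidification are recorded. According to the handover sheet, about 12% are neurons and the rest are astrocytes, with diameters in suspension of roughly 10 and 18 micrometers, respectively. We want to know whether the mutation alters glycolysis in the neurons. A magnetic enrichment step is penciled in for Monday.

The standard move is to purify a minority population before measuring it, and its weakness is that cell number can be a poor guide to signal. With adult rat dorsal root ganglia cultured overnight, the sparse neurons can dominate both acidification and oxygen use, probably through sheer size. Purifying them may then cost cells and add handling for little gain.

Do my neurons have any such advantage? At 10 micrometers against 18, each has roughly a sixth of an astrocyte's volume. They are both smaller and fewer, so I have every reason to expect the astrocytes to supply most of the mixed signal. I could not call a change in that signal neuronal.

Monday's enrichment goes ahead. I will process patient and control lines side by side, give them equal recovery time, and run them on one plate. Afterward I will stain for neurons and astrocytes, confirm that purity is high and comparable between lines, and normalize to cell counts. Independent differentiations will serve as my replicates.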